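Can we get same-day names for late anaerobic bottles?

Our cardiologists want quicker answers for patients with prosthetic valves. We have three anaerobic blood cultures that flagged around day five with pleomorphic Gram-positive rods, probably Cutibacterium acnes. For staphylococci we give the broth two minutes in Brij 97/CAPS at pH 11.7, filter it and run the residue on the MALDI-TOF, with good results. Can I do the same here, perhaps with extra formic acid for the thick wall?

Subculture untreated broth anaerobically and identify the colonies, because your direct preparation is likely to fail for C. acnes. Despite its thick wall, the buffer reportedly lyses it, and the material is lost through the filter. Extra formic acid cannot extract what has already gone. Neisseria meningitidis often fails too, so wall type is a poor guide and each target species needs its own tolerance test.

The evidence is thin, the mechanism is unconfirmed and laboratories' results differ, so check your own system as follows.

1. Seed bottles containing blood with C. acnes, and others with Escherichia coli as a positive control. Confirm that colonies of both identify, which excludes a database problem.

2. Mix 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature.

3. Filter, wash three times and spot in duplicate. Add 0.5 µL of formic acid, dry, and add 1 µL of matrix.

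4. If C. acnes keeps failing, treat equal portions of a blood-free suspension with buffer or saline, filter both and compare spectra. Relative recovery is cells retained after buffer divided by cells retained after saline. Count by microscopy, since dead but intact cells can still be identified.

5. If only the buffer portion fails, change the chemistry and do not extend the exposure. Milder lysis or detergent-free differential centrifugation might be quicker than subculture, but either needs validation.

6. If failures are only occasional, inspect the spot for poor biomass transfer. Haemoglobin peaks near 15, 7.5 and 3.7 kDa mean that washing was insufficient.

Finally, score agreement with subculture separately for each species, or your staphylococci will mask the failures. Keep subculturing every bottle, since mixed cultures usually give just one direct identification.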